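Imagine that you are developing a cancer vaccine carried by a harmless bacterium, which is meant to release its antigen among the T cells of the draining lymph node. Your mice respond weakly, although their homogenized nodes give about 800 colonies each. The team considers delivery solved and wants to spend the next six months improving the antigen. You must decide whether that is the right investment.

That decision depends on where the bacteria are. You could get all those colonies from organisms caught on the capsule and in attached lymphatic vessels, since grinding mixes them with the interior. Keep culturing to establish viability, but section matched, untrimmed nodes and stain their B-cell and T-cell zones. Scan whole sections, counting intact bacteria separately in each zone, in the capsule or subcapsular sinus, and in surrounding tissue. If nearly all are peripheral, delivery remains unsolved. If many lie among T cells, antigen work becomes a better bet.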